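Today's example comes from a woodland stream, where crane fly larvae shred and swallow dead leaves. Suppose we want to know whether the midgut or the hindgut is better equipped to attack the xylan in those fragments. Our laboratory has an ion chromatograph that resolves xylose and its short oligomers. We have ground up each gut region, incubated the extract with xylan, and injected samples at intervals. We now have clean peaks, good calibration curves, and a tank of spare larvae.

Separate each region's contents from its wall before grinding, and rank the regions by their contents. A chromatograph identifies products beautifully, but it cannot tell you where the enzyme was. In the midgut, the peritrophic membrane keeps leaf fragments away from the epithelium. Grinding removes that barrier, so tissue enzymes can inflate the midgut against a hindgut whose activity is mostly luminal.

So weigh fresh larvae, slit each segment in cold buffer at its own pH, open the membrane, and rinse without scraping. Sonicate contents and wall in different tubes, then centrifuge. Extract the washed pellets with mild detergent as well, because enzymes cling to food particles. Incubate and inject as before, with matching blanks.

Multiply each rate of product formation by extract volume over assayed volume, and divide by body mass. Add supernatant and pellet values, sum any hindgut compartments, and list the walls separately.

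The evidence that this changes rankings is narrow, and species differ. Calculate lumen divided by lumen plus wall for each region. If those shares are similar, your original ranking stands.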